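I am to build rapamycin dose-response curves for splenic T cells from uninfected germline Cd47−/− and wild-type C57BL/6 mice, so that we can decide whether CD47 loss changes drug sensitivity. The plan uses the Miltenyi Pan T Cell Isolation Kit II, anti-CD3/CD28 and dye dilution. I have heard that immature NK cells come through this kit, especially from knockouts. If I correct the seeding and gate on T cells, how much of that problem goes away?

Two parts of it go away: unequal T-cell input and the contaminants' own signal. Whatever those cells do to their neighbors remains, and I cannot put a percentage on that in advance.

Both corrections matter for my curves. Immature NK cells lack CD49b, CD11b and B220, so the cocktail leaves them behind, and knockout preparations have more of them. NK1.1+ cells also divide in these cultures, particularly the knockout ones. A curve fitted to all live cells would describe a different mixture for each genotype.

Before adding dye, I will sample each preparation, with whole spleen alongside to place the NK gate. After Fc block, I will stain for viability, CD3, CD4, CD8, NK1.1 and CD122. DX5 would miss the cells I am looking for. I need the CD3+ fraction, the CD3−CD4−CD8− fraction and the NK1.1+ subset of each, all out of live singlets.

The live cells per well equal my T-cell target divided by the CD3+ fraction. For 80,000 T cells, a preparation that was 80% CD3+ would need 100,000 cells. At harvest I will restain and fit the curves to dye dilution in NK1.1-negative CD4+ and CD8+ cells, because activation lowers surface CD3.

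That leaves the neighbor effects. If the first stain shows few contaminants at similar levels, the gated curves are enough. If they are plentiful or unequal, I will run further-purified cells beside the kit preparations at matched T-cell numbers. Sorting CD4+ and CD8+ cells is the thing to try first, since anti-NK1.1 depletion takes out NKT cells and leaves NK1.1-negative precursors.

As I expect unequal carryover, I will book the sorter now and attribute a shift in rapamycin sensitivity to T cells only when it persists after purification.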